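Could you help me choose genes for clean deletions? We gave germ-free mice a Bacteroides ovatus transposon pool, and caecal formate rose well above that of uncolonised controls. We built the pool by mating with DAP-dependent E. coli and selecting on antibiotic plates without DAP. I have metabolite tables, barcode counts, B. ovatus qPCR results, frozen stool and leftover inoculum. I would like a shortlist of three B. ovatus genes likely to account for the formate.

Establish whose formate it is before deleting anything. Your E. coli donor can survive that selection and also makes formate, and your qPCR would miss it.

Culture the leftover inoculum aerobically with and without DAP to reveal survivors. Regardless of the outcome, shotgun-sequence stool DNA alongside germ-free, blank and donor-spiked controls, confirming any E. coli through donor markers and culture.

If you detect only B. ovatus, shortlist its formate-pathway genes. If the donor is there, first reproduce the rise with pure wild-type B. ovatus, or you may spend months deleting genes in the wrong organism.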